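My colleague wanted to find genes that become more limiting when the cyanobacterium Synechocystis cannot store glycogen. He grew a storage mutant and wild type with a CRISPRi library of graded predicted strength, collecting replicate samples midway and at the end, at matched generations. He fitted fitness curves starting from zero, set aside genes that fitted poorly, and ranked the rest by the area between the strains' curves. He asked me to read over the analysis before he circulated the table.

Add a comparison of fitted fitness at zero predicted strength for every gene, and let it nominate hits independently of area. A gene that wild type can barely afford to repress is near maximum depletion with most guides. If the mutant needs it even more, the curves part only at their weak ends, and that narrow gap contributes almost no area. Starting the fits at zero erases the gap, while discarding poor fits may remove the gene altogether.

I recommended rebuilding the table as follows.

Restore the genes with flat, deeply depleted profiles. Use log2 fold changes relative to non-targeting guides, with strength s scaled between 0 and 1. Refit each strain with f(s) = B/(1 + exp(−H(s − M))), estimating plateau B, steepness H and midpoint M. Let M fall below zero, because a guide predicted to do nothing may still repress.

Next, subtract the wild-type curve from the mutant curve. Keep the average difference as the area score, and take the difference at s = 0 as the second score. Where coverage stops well short of zero, substitute the weakest shared strength. Negative values indicate greater need in the storage mutant.

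Attach 95% intervals using a paired bootstrap that carries replicate variation. List a gene when either interval excludes zero, stating its direction and which test found it. Apply any false discovery correction over both sets of tests.

Then plot mutant against wild type for each measure. If the whole cloud leaves the diagonal, assess genes against that trend, while keeping the unadjusted values in case the shared shift is biological.

Inspect the new hits for several concordant weak guides above the detection limit. Where even these bottom out in both strains, turn to the midway samples or label the gene unresolved.

There is too little validation to promise a particular gain. He should test his favorites individually against a non-targeting control, expecting a strong guide to harm both strains and a weak one to distinguish them.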